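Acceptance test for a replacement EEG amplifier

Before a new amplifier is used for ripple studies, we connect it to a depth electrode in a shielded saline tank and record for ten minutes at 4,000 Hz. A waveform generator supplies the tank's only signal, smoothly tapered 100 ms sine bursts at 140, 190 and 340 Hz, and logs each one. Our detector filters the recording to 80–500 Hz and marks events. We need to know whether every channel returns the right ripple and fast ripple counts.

In patients, strong gamma bursts below 80 Hz can leak into the detection band and be mislabeled as ripples, which is why their frequencies are measured on unfiltered data. In the tank, every burst comes from the generator at a frequency well inside the passband. There is no slower burst to leak in, so read frequencies directly from the filtered trace.

1. Align the recording with the generator log, using the first and last bursts. This keeps a clock offset or drift from appearing as missed events.

2. Run the detector with its normal threshold and minimum duration. The test should reflect the settings that will be used in practice.

3. Pair each detection with the logged burst it overlaps. List misses, duplicates and unmatched detections separately, because these errors can cancel in a simple total.

4. Cut 200 ms of filtered signal centered on each matched event. This length holds the entire burst with a margin on either side.

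5. Apply a Hann window, compute the Fourier power spectrum and take the largest peak between 80 and 500 Hz. Bursts of this length spread over only a few tens of hertz, so the filter leaves their peaks in place.

6. Label peaks from 80 to under 250 Hz as ripples and those from 250 to 500 Hz as fast ripples. The 140 and 190 Hz bursts belong in the first class and the 340 Hz bursts in the second. None lies near the dividing line.

7. Compare counts and frequencies with the log for each channel. Frequencies should agree to within about one 5 Hz bin. A proportional shift on all channels suggests a wrong sampling rate, while misses on one channel suggest a poor connection or low gain.

8. File both counts with the amplifier's serial number and the detector settings, so that later tests have a baseline.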